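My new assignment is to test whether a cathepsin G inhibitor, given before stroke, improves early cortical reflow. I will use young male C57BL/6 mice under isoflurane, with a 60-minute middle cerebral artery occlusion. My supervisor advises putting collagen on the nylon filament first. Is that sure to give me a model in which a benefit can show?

Yes, under these conditions it is established. Without collagen, my controls would rebound to about 85% of baseline, leaving almost nothing to rescue. With it, they reach only about a third during the first hour, and blocking cathepsin G in advance improves that. Thrombosis is the likely cause, though flow alone won't prove it.

I must prepare to care for mice with infarcts around twice as big. I'll heat-blunt 6-0 filaments, give them repeated dips in 1 mg/ml collagen, air-dry them to leave about 5 µg each, and use them in both arms.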